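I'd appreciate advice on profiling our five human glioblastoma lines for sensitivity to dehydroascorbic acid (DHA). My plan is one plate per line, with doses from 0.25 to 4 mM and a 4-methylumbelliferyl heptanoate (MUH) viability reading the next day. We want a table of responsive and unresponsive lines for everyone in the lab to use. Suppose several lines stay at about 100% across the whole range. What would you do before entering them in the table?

The natural next move is to treat for 48 hours and repeat MUH, but expect another flat curve. Across several glioblastoma lines, MUH misses an effect of high-dose DHA that sulforhodamine B (SRB) picks up. At 4 mM and 24 hours, the SRB decrease can reach about half. A second day makes it clearer without rescuing MUH.

I would put every plate through both assays from the outset:

1. Rinse with phosphate-buffered saline (PBS), incubate with MUH (100 µg/mL, one hour, 37 °C) in medium containing no serum or phenol red, and read at 460 nm.
2. Rinse twice right away with cold PBS, fix (10% trichloroacetic acid, 30 minutes, 4 °C), and stain those same wells with SRB.
3. Calculate percent of untreated for each line and assay, and look first at 4 mM.

Don't assume that every line will lose the same amount. Give your table a column for each assay, and list a line as responsive when SRB falls outside replicate scatter, however steady its MUH values look.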